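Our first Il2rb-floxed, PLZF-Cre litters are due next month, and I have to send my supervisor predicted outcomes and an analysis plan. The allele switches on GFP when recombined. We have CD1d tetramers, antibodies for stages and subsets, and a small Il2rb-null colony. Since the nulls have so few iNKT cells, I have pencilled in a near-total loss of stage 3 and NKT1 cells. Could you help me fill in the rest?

Change the prediction to roughly control-level numbers, stages and subsets, with lower CD122 and Bcl-2 in GFP-positive cells. Although PLZF comes on soon after positive selection, excision lags behind it, and cells keep some receptor after losing the gene. I would organise the work around finding out when CD122 actually goes.

1. Pilot the GFP readout. Gate stages 0 to 3 using CD24, CD44 and NK1.1. Expect little deletion at stage 0 and progressively more afterwards, without reaching completion.

2. Give most of your effort to CD122 staining. At each stage, calculate residual receptor from fluorescence intensities as (GFP-positive cells − background) / (control cells at that stage − background). The ratio is unreliable wherever controls barely exceed background. Your original forecast would be justified only if most cells lost the receptor before they needed it for maturation.

3. Compare GFP-positive and GFP-negative cells from the same thymus. If the positive share increases with maturity, deletion is probably ongoing and tolerated. If it decreases, suspect preferential survival or expansion of escapees.

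4. Stain Bcl-2, but do not translate a decrease into missing cells. They can persist with much less, possibly by relying on Bcl-xL, although that explanation is unproven. Measure STAT5 phosphorylation after IL-15 stimulation to see whether the remaining receptor signals.

5. Analyse your nulls at four to six weeks to limit interference from autoimmunity, and verify that conventional thymocytes develop normally. NKT1, NKT2 and NKT17 counts should all be down, even though the latter two rise as percentages. CD4-Cre offers earlier deletion, but it needs the same checks and also affects regulatory T cells.

Describe a normal conditional result as tolerance of partial CD122 loss. It cannot separate sufficient residual signalling from a requirement already met, and the nulls alone cannot prove that the requirement lies within iNKT cells.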